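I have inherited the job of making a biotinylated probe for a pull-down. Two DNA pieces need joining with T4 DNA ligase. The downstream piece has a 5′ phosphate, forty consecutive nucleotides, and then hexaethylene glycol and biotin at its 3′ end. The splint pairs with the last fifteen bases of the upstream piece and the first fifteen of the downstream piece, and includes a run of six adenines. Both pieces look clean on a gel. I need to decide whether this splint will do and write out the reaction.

I should keep this splint and run an ordinary splinted ligation.

Adenines cause trouble when they sit unpaired opposite a flexible tether that carries the nucleotide being ligated. Hexaethylene glycol typically reaches about 19 Å, which suits two unpaired bases. Six stacked adenines span about 29 Å and seem to hold the junction too far away, whereas thymidines can loop out. For that arrangement I would use two thymidines.

Here, though, the linker is at the far end, twenty-five nucleotides beyond the splint, and it only holds the biotin. Every splint base has a partner, including those six adenines. The ligase will see an ordinary nicked duplex. Changing the adenines to thymidines would create mismatches, and inserting a spacer would disrupt a good junction.

These are my steps:

1. I'll check the order sheets to confirm that the upstream 3′ hydroxyl directly abuts the downstream 5′ phosphate on the splint.
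2. I'll mix the biotinylated piece with a slight excess of splint and upstream piece, so that the expensive strand is limiting.
3. I'll heat the strands to 90°C for two minutes and cool them slowly to room temperature.
4. I'll add the supplier's ligase buffer, with its usual ATP, and the recommended amount of enzyme. One aliquot will get no ligase, to mark the starting bands.
5. I'll incubate at room temperature and sample at ten minutes and one hour, since a paired nick should seal quickly.
6. I'll stop the samples with EDTA and formamide, run a denaturing gel, and measure how much of the biotinylated piece has become full length.
7. I'll cut out and elute the product, which also removes the splint.

If conversion is poor, I'll check the phosphorylation, the age of the buffer and the enzyme's activity first.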